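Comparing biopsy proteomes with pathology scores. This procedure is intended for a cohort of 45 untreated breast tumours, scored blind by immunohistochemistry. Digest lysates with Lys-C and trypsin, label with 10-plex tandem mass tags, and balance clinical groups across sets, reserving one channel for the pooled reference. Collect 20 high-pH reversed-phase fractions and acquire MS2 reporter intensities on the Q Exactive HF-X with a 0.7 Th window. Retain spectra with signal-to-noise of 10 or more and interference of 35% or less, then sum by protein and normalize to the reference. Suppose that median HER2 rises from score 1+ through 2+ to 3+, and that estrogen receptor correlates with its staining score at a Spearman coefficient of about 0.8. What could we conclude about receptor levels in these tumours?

Let's follow the receptors from tissue to reporter ion. Lysis and digestion destroy their folding, which is harmless because we count peptides. The tags react with amines, so leftover Tris could compete with them, and warm urea, if used, could block lysines. But we would need losses that track pathology score to manufacture these trends. With common handling and balanced sets, losses on tubes and columns or incomplete labelling should mostly add noise, and after pooling, the channels share their fractionation losses.

Next we reach the isolation window, which admits other tagged peptides alongside ours. Their reporters pull ratios towards one. Twenty fractions, a 0.7 Th window and the interference filter reduce this without removing it. That matters for fold changes, particularly in receptor-negative tumours, but it would flatten a gradient and is very unlikely to create one.

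Finally, we have lysed stroma and immune cells too, whereas the pathologist scores tumour cells. Variable cellularity could reorder neighbouring samples, but it would have to follow each receptor's score closely to explain both results.

So we can conclude that relative HER2 and estrogen receptor abundance agrees with immunohistochemistry across this cohort. Higher HER2 categories typically contain more HER2 protein, and tumours with stronger estrogen receptor staining generally contain more of that receptor. These are bulk tissue levels relative to the pool, with differences probably understated. They do not give us copies per cell or receptor activity, and rising medians still allow individual tumours to overlap between HER2 categories.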